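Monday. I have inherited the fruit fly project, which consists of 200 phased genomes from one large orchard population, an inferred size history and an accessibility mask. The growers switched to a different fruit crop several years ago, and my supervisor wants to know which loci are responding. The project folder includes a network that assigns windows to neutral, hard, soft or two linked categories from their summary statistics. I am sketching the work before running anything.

Halfway through a hard sweep, a locus carries one abundant haplotype amid diverse survivors, and so does the neighborhood of a finished sweep. This network knows only the second case. I should expect it to call an ongoing hard sweep linked even at dead center, and searching the soft calls would turn up very few.

So my main job is new training data. I will add partial hard, partial soft and a linked version of each, which ought to recover most ongoing hard sweeps without much cost elsewhere.

I need nine sets of about 2,000 simulations under our size history, masked and mispolarized like the flies. I will use 11 subwindows, with sweeps central and linked cases randomly off center. Partial endpoints will be uniform over 0.20 to 0.99, and soft starts capped at 0.20. The convolutional network gets diversity, spectrum, linkage, iHS and SAFE rows, grouped by kind and normalized across subwindows.

The evidence is not unanimous, so I will first check where both networks send held-out examples of every type and position.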